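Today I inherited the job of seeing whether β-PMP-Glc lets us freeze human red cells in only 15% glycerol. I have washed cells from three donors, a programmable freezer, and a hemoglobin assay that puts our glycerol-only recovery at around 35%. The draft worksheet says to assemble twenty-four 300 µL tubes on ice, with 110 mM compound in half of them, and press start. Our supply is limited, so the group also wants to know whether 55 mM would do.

The worksheet needs a timed warm step. Going straight from ice into the freezer would probably put the treated cells 10–20 points below control, while 5–10 minutes at room temperature should put them about that far above it. Slow uptake might explain this, but the mechanism is unknown.

I will use 10 minutes as my starting condition and stagger the tubes. Support for that window is thin, so I will also run 0, 5, 10 and 30 minutes, warm and iced, each beside its own glycerol control.

I cannot promise half the protection from 55 mM, since it can be worse than adding nothing. I will titrate on both sides of 110 mM.

I will nucleate at −5°C, hold five minutes, cool at 1°C/min to −40°C, and transfer to −80°C. Transferring sooner could mask the benefit. After thawing at 37°C, percent integrity is 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], using fractional hematocrit. Those values and a methemoglobin check will decide, because low hemolysis before freezing does not predict survival.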